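Dear student,

Anyone sequencing a clone of environmental DNA would naturally assume that it carries one continuous fragment. Yet two unrelated fragments can be joined into the same circle, with the joins hidden during sequence assembly. Genes from different organisms are then reported as neighbours.

Likewise, an engineer testing a magnetic separator assumes that it catches beads individually. RNA-loaded beads clump in pure water, probably linked by their RNA, and the easily caught clumps flatter the machine. In both cases, a group's properties get attributed to an individual. Now consider your project.

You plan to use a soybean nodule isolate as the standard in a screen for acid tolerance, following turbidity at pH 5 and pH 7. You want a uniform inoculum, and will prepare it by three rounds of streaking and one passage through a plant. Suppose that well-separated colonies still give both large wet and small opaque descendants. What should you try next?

Each of those steps selects an object and trusts it to have one founder. Selection cannot separate things that move as a package, however often you repeat it. Your colony may hold two origins, as the DNA clone does, and a nodule can also house two bacteria, even if one cannot nodulate. You could end up crediting a symbiont with the acid tolerance of a faster companion.

So please don't take persistence as proof that one strain has two forms. Different bacteria can stay together through both procedures, probably in clumps. Like the beads, they need dispersing, but yours must come out alive. Try a dilute series of sodium deoxycholate in buffer beside a detergent-free control, and choose a level that spares both types, since killing one would look like success. Vortex a single colony in it at top speed for five minutes, dilution-plate, and incubate for a week or more. Restreak and fingerprint several colonies of each type, then choose as your standard a line that breeds true and nodulates by itself.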